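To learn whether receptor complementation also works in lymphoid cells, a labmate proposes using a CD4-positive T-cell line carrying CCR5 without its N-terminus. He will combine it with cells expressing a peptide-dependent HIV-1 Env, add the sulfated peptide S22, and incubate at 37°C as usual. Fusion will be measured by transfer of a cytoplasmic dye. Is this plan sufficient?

A weak result could undersell these cells. In other target cells, at least one Env fuses severalfold better after a cool hold with peptide throughout, although adding peptide near the end loses the benefit. Whether T cells share this gain needs testing. He should add 200 μM S22 at mixing, hold for 2 h at 27°C, then incubate for 2 h at 37°C. His original plan should run alongside at the same dose, with no-peptide wells for both. He should adopt the hold only if peptide-dependent fusion clearly increases.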